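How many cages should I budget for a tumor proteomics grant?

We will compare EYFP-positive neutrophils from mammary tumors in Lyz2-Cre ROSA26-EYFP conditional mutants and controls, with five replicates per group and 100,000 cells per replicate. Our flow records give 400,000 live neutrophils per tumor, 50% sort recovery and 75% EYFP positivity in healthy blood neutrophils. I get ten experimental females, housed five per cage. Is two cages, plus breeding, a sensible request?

Budget provisionally for thirty females in six cages, plus breeding and a pilot. Your total depends on blood labeling carrying over into tumors, where it can be far lower, even if you breed Cre to homozygosity.

1. Change the labeling assumption. Allow about 0.2 for tumor neutrophils. For any work on tumor monocytes, macrophages or CD11b+ dendritic cells, allow about 0.5.
2. Recalculate the order. Each mouse supplies live target cells × labeled fraction × recovery, or 400,000 × 0.2 × 0.5 = 40,000 cells. You need 100,000 ÷ 40,000 = 2.5 mice, rounded up to three, for each of ten replicates.
3. Fund a pilot before the main breeding. These defaults come from only one mammary model and reporter, and results differ between labs, so yours may be higher or lower. At your planned endpoint, identify neutrophils by surface staining in both genotypes and measure their EYFP-positive share against a Cre-negative, tumor-bearing control. Use those values to finalize the numbers.
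4. Add lung and blood from those same mice. Expect lung neutrophils to be better marked than tumor neutrophils. Alveolar macrophages should be virtually all positive, which shows reviewers that the strain works.
5. Include genomic PCR on sorted positive and negative cells. This reveals whether dark cells lack recombination or just fluoresce poorly. Check your conditional allele with its own assay, because EYFP does not guarantee its deletion.
6. Match the groups for Cre and reporter copy number, and compare their reporter-positive cells. If mutants have altered neutrophil abundance despite sparse labeling, better-targeted cells may be responsible, so reserve money for depletion or adoptive transfer.

State in the proposal that the proteomes describe the labeled subset. Sorting by surface markers alone would cover all tumor neutrophils with fewer mice, but undeleted cells could then dilute the effect of your mutation.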